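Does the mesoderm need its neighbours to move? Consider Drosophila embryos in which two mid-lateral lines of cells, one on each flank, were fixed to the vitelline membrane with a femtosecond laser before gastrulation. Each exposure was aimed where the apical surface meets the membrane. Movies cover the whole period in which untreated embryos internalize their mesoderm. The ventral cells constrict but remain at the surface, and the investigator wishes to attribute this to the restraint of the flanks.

This interpretation rests on the flanks having been held throughout, so first ask where the bond was made. A focus 2–5 μm beneath the tissue surface produces an attachment that resists for a while and then gives way, presumably because it fuses tissue to membrane less well. An embryo treated that way is restrained for only part of the experiment.

Here the exposures were aimed at the junction of epithelium and membrane, which is the placement that lasts through mesoderm invagination. The ordinary analysis therefore applies, and the entire recording can be used.

Draw a kymograph across each line and make the routine confirmation that the treated cells stay put, since pulled tissue can tear from even a good bond. Next, measure ventral apical area and furrow depth over time, and compare them with untreated embryos of the same stage. Constriction without internalization is the expected outcome between two intact mid-lateral rows. The investigator can conclude, as planned, that ventral cells can constrict with the flanks held, but need lateral tissue movement to pass inside.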